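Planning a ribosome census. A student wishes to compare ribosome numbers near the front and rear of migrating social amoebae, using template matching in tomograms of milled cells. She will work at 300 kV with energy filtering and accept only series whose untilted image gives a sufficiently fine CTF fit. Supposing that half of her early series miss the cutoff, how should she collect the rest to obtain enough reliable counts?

The CTF fit of an untilted image from such a lamella extends further where the lamella is thinner. Dose acts on a different output: from about 1 to 9 e⁻/Å², it improves the confidence score while the fitted resolution stays much the same.

Taking fewer, brighter tilts would therefore recover few rejected series, and it would harm the census itself. At fixed total dose, 5° and 10° increments align less well and give poorer ribosome template matching than 1–3°. A 3° series finds ribosomes as well as a 1° series in about a third of the time.

The student should fit each motion-corrected image at effective zero tilt, noting both outputs. She should then align by patch tracking, reconstruct, measure local thickness in IMOD, and plot fitted resolution against thickness at similar dose and defocus. She can expect a loose trend, with failures concentrated in thicker areas. Her remaining time should then go to comparably thin areas at both ends of the cells, collected dose-symmetrically over ±60° from the pretilt, every 3°, at about 3.2 e⁻/Å² per image.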